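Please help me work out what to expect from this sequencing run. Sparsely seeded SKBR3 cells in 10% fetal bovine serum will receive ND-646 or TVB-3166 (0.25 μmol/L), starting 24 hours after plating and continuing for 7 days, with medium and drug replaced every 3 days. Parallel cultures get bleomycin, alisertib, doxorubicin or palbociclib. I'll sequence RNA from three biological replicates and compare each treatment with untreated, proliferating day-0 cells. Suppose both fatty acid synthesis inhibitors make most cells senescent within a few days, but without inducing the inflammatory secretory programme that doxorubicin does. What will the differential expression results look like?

Bulk RNA sequencing averages over the culture, so if most cells become senescent within a few days, that state will dominate the day-7 profile.

The comparator is a week younger, which raises the question of whether nutrient depletion could cause quiescence and imitate the drug response. That would require exhausted medium or crowding. Your cells start sparse, receive fresh medium with 10% serum every three days, and largely stop dividing early, so neither is likely. Any drift with culture age should be small beside the arrest, and it would not explain an inflammatory difference between treatments harvested on the same day.

The strongest signal should be the loss of proliferation transcripts, including MKI67, TOP2A, CCNB1, CDK1, PLK1 and the MCM genes, together with LMNB1. Lysosomal and stress genes should tend to rise. CDKN1A may also increase, although SKBR3 carries mutant p53, so a classical p53 response is unlikely. The two fatty acid synthesis inhibitors may additionally share compensatory changes in lipid metabolism genes.

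Expect ND-646 and TVB-3166 to resemble each other closely, with hundreds to thousands of changed genes as a rough estimate. They will share strong suppression of E2F and G2/M gene sets with doxorubicin and with the other drugs wherever those arrest the cells. Inflammatory transcripts such as IL6, CXCL8 and other NF-κB targets should rise with doxorubicin while staying near day-0 levels with both inhibitors.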